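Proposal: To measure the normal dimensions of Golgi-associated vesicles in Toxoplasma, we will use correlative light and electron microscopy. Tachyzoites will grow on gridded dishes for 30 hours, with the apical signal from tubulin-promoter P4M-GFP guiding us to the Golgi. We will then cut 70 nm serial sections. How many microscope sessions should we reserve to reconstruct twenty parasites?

Review: Your landmark is a binding protein, present while the structures of interest are being made. Anything that marks a living process can also push it off course. Congo red, added to agar to stain bacterial polysaccharide, can inhibit mutants with weak envelopes and so cause the poor staining it seems to reveal.

Here the marker engages PtdIns4P during secretory traffic, and choosing clear spots would select the most disturbed cells. You would spend your sessions measuring induced vesicles and publish them as normal Golgi anatomy.

High P4M expression creates an apical cluster of dense granule cargo vesicles, about 150 nm across against 250 nm for normal granules. Lipid sequestration is the probable cause, and growth gives no warning. Hold the booking until you have a validated landmark. Try dim GOLPH3, confirm its position with the trans-Golgi marker TgSORTLR, and find the brightness range where GRA3 cargo staining matches probe-free parasites. Section only cells in that range, and budget sessions from the time the first reconstruction takes.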